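A marker seems exclusive only until it meets cells that its validation left out.

Pitx3-eGFP is used to sort mouse dopamine neurons, but also lights up neurons with little dopamine machinery. Pooled RNA from the sort consequently understates dopamine transcripts and overstates those for other transmitters.

Likewise, βIII-tubulin is used to measure axons leaving cultured retina. After blood flow has been cut off, more supporting glia migrate out, and some stain too, exaggerating regrowth. Both measurements absorb an uninvited population.

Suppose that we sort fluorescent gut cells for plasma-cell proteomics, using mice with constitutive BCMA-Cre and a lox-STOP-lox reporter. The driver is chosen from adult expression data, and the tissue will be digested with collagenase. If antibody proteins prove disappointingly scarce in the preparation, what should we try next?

Again one label defines the sample, and it can be acquired at stages nobody checked, letting other cells dilute the target.

- The trusted marker, like Pitx3 or tubulin, is BCMA.
- The extra cells, like the glia, are other gut cells, here labelled through their ancestors.
- The false conclusion would be that gut plasma cells make little antibody.

Constitutive BCMA-Cre labels the whole mouse, probably because its gene, Tnfrsf17, fires briefly in 4- to 8-cell embryos. Compare blood and non-lymphoid tissue with Cre-negative reporter littermates, which should be dark. Then switch to a direct reporter and confirm that sorted cells are CD138+TACI+. Before adopting another Cre, inspect every stage from oocyte through early post-implantation, because adult reporters miss embryonic pulses.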